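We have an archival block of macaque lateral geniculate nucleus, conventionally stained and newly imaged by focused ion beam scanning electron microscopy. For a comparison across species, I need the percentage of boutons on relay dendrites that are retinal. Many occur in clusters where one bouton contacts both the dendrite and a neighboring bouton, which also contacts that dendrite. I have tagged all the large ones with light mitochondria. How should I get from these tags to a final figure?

Those clusters sound like triads, and the neighbor receiving a synapse is probably an interneuron's dendritic terminal, an F2 bouton. Such terminals can be as big as retinal ones and have light mitochondria, so your tags may overstate retinal input. Vesicle shape and synaptic symmetry may be too poorly resolved to separate them.

Widen the candidates to all boutons with light or equivocal mitochondria, regardless of size. Search each one's full surface, and assign it to F2 if it receives synapses as well as making them. Follow the others backward. A dendrite with presynaptic sites indicates an interneuron, an axon with consistently light mitochondria supports retinal origin, and a truncated or unclear process stays unresolved.

With N total boutons, R passing candidates and U unresolved ones, report a putative retinal fraction of R/N to (R+U)/N by dendrite type and branch order. That range covers classification uncertainty only. Say how many tags proved to be F2.

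Support for this comes from limited mouse data, and other labs' findings vary, so test your block by rating confirmed interneuron terminals blind.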